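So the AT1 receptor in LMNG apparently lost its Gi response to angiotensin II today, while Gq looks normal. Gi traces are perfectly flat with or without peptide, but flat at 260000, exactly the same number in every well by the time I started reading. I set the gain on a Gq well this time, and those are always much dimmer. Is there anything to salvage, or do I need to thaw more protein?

Don't thaw anything yet. Exactly 260000 in every well almost certainly means the detector is saturated, because the gain you set on a dim Gq well put the brighter Gi wells off scale. Inactive protein would still give noise and differences between wells, and the normal Gq response shows that the receptor and peptide are working.

The saturated readings can't be recovered, but your Gq data stand and the plate may still be useful.

1. Reread the Gi wells now at lower gain. Adjust it on the well you expect to be brightest, aiming for about half of full scale, or use the setting from your last good Gi run. If the numbers drop and start to differ, you have confirmed the cause.

2. Compare angiotensin II with vehicle. A remaining difference gives you a qualitative endpoint, although the early kinetics are lost. No difference is inconclusive this late, since the basal reaction may have caught up or the signal decayed.

3. If the assay is started by adding peptide and you have unstimulated wells with signal left, record a new baseline, then add angiotensin II to some and buffer to the others.

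4. Otherwise, set up a few fresh Gi wells from today's leftover protein, provided it has stayed on ice. Vehicle, saturating angiotensin II (around 10 µM) and a control without receptor, each in duplicate, are enough before committing to a full plate.

If the signal is still pinned at low gain, check that the protocol actually applied the new setting, then attenuate the light or use less probe. Only if fresh wells read on scale and still show no response would I thaw more, starting with Gi, since the receptor has already passed its test with Gq.

For next time, save separate Gi and Gq protocols with fixed gains, and take a single read before starting the reaction. Normalize each pathway to its own controls, because raw counts at different gains aren't comparable.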